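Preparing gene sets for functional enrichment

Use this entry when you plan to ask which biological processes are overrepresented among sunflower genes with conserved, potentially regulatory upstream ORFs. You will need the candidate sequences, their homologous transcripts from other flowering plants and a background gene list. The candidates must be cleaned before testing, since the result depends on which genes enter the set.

It is tempting to remove every candidate fused to its main ORF across many species, but that can remove regulators too.

1. Collect at least ten homologous transcripts, because smaller counts give unstable proportions.
2. Compute fused / (fused + separate), so that unfused records count as well.
3. Keep conserved candidates below 0.3, because one authentic regulatory family scores about a quarter. This limit works, though it is not demonstrably best.
4. Leave widely fused or borderline survivors in the set, labelled unresolved, because suspected fragments can score the same.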